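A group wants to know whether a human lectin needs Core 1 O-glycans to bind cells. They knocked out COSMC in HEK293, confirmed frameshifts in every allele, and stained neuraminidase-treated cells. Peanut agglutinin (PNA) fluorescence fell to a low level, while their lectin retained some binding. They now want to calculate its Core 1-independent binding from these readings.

PNA fluorescence is background, B, plus binding to Core 1 made by C1GALT1. Wild type therefore reads W = B + S. The knockout reads K = B + R, where R can exceed zero because COSMC2, once presumed a pseudogene, appears to chaperone C1GALT1 inefficiently. Frameshifts thus cannot establish that K = B.

Measure B in an identically treated C1GALT1 knockout. Subtraction gives R/S = (K − B)/(W − B), the relative PNA binding. A positive value suggests surviving Core 1, although staining cannot quantify it. The human lectin could be binding that remainder, so measure its Core 1-independent binding on the C1GALT1 knockout.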